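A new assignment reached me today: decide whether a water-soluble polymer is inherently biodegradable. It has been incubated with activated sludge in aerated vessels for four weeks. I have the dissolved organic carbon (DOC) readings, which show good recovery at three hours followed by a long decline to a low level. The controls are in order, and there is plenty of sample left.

Every reading here describes only what remains in the water. A polymer can shed fragments that adhere to sludge or glass well after hour three, so the decline might greatly exaggerate biodegradation. For now I will write that DOC was removed, that sorption was not excluded, and that biodegradation may be much lower. What I need most is oxygen uptake and DOC from the same bottles.

1. I will aerate fresh sludge overnight, wash it, and use 100–500 mg/L suspended solids at 2.5–4 mg per mg test carbon.
2. I will fit replicate sealed bottles with pressure sensors and sodium hydroxide CO₂ traps, including blanks, reference controls and toxicity controls.
3. I will size the headspace to cover the polymer's full oxygen demand plus roughly 1–1.3 mg O₂ per mg solids, confirming that allowance from the blanks.
4. I will incubate for 28 days in darkness at a constant 22–25 °C, measuring DOC at both ends.
5. I will obtain grams of oxygen from 32ΔPV/(8.314T), with pressure drop in pascals, headspace in cubic metres and temperature in kelvin.
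6. I will calculate 100 × (test uptake − blank uptake)/theoretical oxygen demand of the dose, substituting measured chemical oxygen demand if the formula is uncertain.

The run counts if the reference reaches 60% within 14 days, blanks use at most 150 mg O₂/L, replicate relative standard deviation is at most 20%, and final pH is 6.0–8.5. High blanks mean I must reduce the loading.

My verdict will rest on oxygen. Biomass formation normally leaves it some 10–20 points behind DOC. A far bigger gap with uptake under 60% would send me to monomer tests and residue analysis.

Evidence for this overestimate is limited, and the sorption is inferred, so I cannot just discount the old figure. The procedure is also unstandardized, and a pass would not show that every constituent degrades.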